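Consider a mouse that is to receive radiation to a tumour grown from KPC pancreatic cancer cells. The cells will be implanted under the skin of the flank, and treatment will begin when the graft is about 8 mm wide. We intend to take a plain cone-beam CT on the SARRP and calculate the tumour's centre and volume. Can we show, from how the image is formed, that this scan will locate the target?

Begin with what a voxel records, which is an estimate of local X-ray attenuation, μ. On the Hounsfield scale, its value is H = 1000 × (μ − μwater) / μwater. Air lies near −1000, while soft tissues lie fairly close to zero.

Next, consider a boundary between two materials. It is visible when their difference, ΔH, is large compared with the noise and artefacts in the image.

For a tumour inside the pancreas, the materials on both sides are similar soft tissues. The difference is small, and the mass blends into nearby organs even with extra projections. This is why spontaneous KPC tumours benefit from intravenous Fenestra LC given a day ahead. They remain unclear at one hour but enhance in patches by 24 hours, when the whole mass can be contoured with its dim regions.

Now apply the same reasoning to this animal. Its graft lies under the flank skin and bulges from the body outline. Most of its surface is separated from air only by skin, giving a step of roughly 1000 units. The boundary needed to locate it is already present.

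The calculation follows in four steps.

1. Position the mouse with the graft clear of the bed, and acquire the unenhanced scan.
2. Trace the bulge just beneath the skin on every slice.
3. Close each contour along the body wall. Where that interface is faint, this step assumes that the wall continues smoothly beneath the graft.
4. Count the N enclosed voxels, each of volume v, to obtain V = N × v. Average their x, y and z coordinates to obtain the centre.

None of these steps depends on the tumour being brighter than other soft tissue, so an injection and a day's wait are unnecessary. Take the plain CT as intended and place the isocentre at the calculated centre.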